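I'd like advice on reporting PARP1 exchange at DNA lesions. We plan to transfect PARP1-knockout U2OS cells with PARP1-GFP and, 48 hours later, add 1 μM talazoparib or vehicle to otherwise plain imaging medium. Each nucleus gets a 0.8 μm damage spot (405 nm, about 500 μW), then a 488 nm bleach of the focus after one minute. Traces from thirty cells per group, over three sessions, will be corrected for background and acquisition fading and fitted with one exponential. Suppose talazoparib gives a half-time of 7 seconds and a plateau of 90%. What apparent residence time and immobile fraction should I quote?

For a single exponential, the time constant is the half-time divided by ln 2, here 7/0.693, or 10.1 seconds. If that figure proved misleading despite clean fits and vehicle controls, the cause would probably be something that adds fluorescence without exchange, since background and fading corrections cannot detect it.

One candidate is the bleach itself, which could create lesions and recruit fresh PARP1, making a stable focus appear mobile. To do so, it would need to produce binding sites on a scale comparable to the deliberate 405 nm exposure. DNA absorbs negligibly at 488 nm, the medium contains no added sensitiser, and GFP is a weak photosensitiser. An ordinary brief bleach is therefore unlikely to explain 90% recovery.

Another is continued growth of the focus at one minute, which could raise the plateau and conceal some immobile protein. However, PARP1 accumulates largely within the first tens of seconds, and most recovery here takes only about 20 seconds. Drift could shift the plateau by several points, but mimicking this recovery would require the focus to nearly double in that interval.

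Quote an apparent residence time of about 10 seconds and an immobile fraction of about 10%, alongside the 7 second half-time. This assumes the usual scaling, with the prebleach signal at one and the first postbleach signal at zero. The residence time is apparent because it includes diffusion and rebinding, and immobile means not exchanging within the recording. Most PARP1-GFP at these lesions thus exchanges rapidly despite talazoparib.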